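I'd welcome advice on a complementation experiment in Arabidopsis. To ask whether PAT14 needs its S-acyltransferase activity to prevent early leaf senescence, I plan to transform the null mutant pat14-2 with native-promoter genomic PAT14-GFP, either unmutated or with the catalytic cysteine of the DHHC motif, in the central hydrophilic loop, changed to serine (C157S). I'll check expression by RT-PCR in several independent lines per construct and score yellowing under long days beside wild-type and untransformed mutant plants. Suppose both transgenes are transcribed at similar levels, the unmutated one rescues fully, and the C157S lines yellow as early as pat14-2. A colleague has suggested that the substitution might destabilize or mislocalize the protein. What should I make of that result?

Since RT-PCR measures only transcript, I need to ask how much this substitution could do to the protein. It swaps one sulfur for oxygen in a protein of roughly 300 residues, leaving the membrane spans and terminal sorting regions intact. The cysteine-rich domain does bind structural zinc, but the DHHC cysteine is the nucleophile that carries the acyl group, while other residues hold the zinc. I'd roughly guess a stability cost of zero to one kcal/mol, against several kcal/mol for a typical folded domain.

Next I compare the two possible losses. Serine cannot form the thioester intermediate, so I'd expect activity to fall by roughly a hundredfold or more. Abundance might be unchanged or fall perhaps twofold. An enzyme working over the weeks of a leaf's life usually has capacity to spare, and with a recessive null, half the dose is enough. To mimic the null through instability alone, I'd guess the protein would have to fall tenfold or more, with its half-life dropping from, say, a day to a couple of hours. A milder loss should give partial rescue in the stronger lines.

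Mislocalization would likewise need to be nearly complete. Losing autoacylation might alter trafficking somewhat, but a multi-span protein doesn't need that lipid to stay in the membrane. The full rescue by the unmutated fusion also clears the tag and promoter.

I'd therefore read the result as good evidence that PAT14 needs its catalytic cysteine, and very probably its S-acyltransferase activity, to prevent early senescence. Your colleague's alternative is possible but unlikely. The GFP makes it easy to answer: compare both fusions by confocal imaging and an anti-GFP blot of microsomes from leaves before yellowing. I'd expect similar puncta and broadly similar amounts of full-length protein, and would reconsider only if C157S were nearly absent or clearly displaced.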